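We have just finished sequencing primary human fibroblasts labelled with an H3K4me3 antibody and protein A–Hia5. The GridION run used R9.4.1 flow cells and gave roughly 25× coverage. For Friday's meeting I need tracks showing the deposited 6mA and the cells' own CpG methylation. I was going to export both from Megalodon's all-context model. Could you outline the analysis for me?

That quick export would misread many CpGs at your labelled promoters, even if the genome-wide picture looked convincing. Added 6mA perturbs the current in ways that model handles badly, whereas hidden Markov model callers cope well.

Build the CpG track from nanoHiMe or Nanopolish instead, supplying aligned Guppy reads and raw signal. Discard log-likelihood ratios between −1.5 and 1.5, and treat the remaining positive scores as methylated and negative scores as unmethylated. Make the 6mA track independently with nanoHiMe, at about 50 bp per window, and pair the calls by molecule and position.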